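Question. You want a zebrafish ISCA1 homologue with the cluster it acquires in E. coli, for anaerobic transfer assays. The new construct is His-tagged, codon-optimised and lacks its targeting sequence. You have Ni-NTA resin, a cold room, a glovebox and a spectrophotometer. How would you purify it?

Model answer. Rare codons might limit expression, but the gene is already optimised. The open issue is choosing an environment for a protein with no handling history. Solubility and cofactor integrity can favour different conditions, and relatives are unreliable guides.

Mouse ISCA2 purifies well anaerobically, whereas mouse ISCA1 can precipitate there, for unknown reasons, yet keep transferable [2Fe–2S] in air. Findings differ between laboratories, so for zebrafish this is only a suspicion to test. The glovebox might lose the protein, while air might change its cluster type or binding site without unloading it.

Divide one pellet between the two atmospheres, keep the buffers identical, and begin with UV-visible spectra. If they disagree, default to anaerobic purification. If they agree, choose the higher cluster yield: for one [2Fe–2S] per dimer, moles of soluble monomer × occupancy / 2, where occupancy is the smaller of iron and sulfide per monomer. If only the aerobic half survives, establish the cluster type independently by whole-cell Mössbauer. Assay anaerobically in every case.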